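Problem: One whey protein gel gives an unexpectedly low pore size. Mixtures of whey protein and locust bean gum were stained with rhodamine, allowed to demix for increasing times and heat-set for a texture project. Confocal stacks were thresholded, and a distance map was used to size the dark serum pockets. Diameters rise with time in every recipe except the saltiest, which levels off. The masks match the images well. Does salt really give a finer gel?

Look inside that recipe's pores first. Coarsening can trap stained protein droplets, which a distance map treats as walls. One central speck can halve the diameter, even with perfect thresholding.

Label the protein's connected components in 3D, since real strands resemble islands in single slices. In a copy of each mask, reassign pieces entirely surrounded by serum to pore space, then remeasure every recipe. This fix rests on geometry, so verify it with manual wall-to-wall widths, ignoring droplets. If the plateau disappears, it came from the droplets.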